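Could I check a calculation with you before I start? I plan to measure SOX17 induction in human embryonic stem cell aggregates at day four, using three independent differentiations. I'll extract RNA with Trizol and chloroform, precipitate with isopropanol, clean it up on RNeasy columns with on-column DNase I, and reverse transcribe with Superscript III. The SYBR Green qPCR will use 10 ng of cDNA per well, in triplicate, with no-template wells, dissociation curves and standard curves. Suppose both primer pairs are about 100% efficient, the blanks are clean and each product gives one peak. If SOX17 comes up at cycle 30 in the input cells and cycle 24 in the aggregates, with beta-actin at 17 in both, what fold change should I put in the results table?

I get a SOX17 minus beta-actin difference of 13 cycles in the input cells and 7 in the aggregates. The ΔΔCt is therefore −6, and at 100% efficiency that represents six doublings.

My one real question is whether genomic DNA could contribute to the weak input signal, since neither no-template wells nor a single melting peak would exclude it. If half the signal at cycle 30 were genomic, the true induction would be about twice the calculated value. Is that much plausible? Cycle 30 corresponds very roughly to a hundred copies, or a few hundred picograms of human DNA, which is a few percent of the nominal input per well. Trizol partitioning removes most DNA, and the column and DNase treatment should leave far less than that. A minus-reverse-transcriptase well would document this cheaply, but I have no reason to expect it to alter the result.

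Beta-actin could also shift during differentiation, but it comes up at cycle 17 in both samples with equal input, so I see no sign of a normalisation problem.

I would enter a 64-fold increase in SOX17 relative to the input cells, normalised to beta-actin, which is a log2 fold change of 6. For the final table, I would calculate ΔΔCt for each differentiation, take the mean and spread on that scale, and then convert to fold change.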